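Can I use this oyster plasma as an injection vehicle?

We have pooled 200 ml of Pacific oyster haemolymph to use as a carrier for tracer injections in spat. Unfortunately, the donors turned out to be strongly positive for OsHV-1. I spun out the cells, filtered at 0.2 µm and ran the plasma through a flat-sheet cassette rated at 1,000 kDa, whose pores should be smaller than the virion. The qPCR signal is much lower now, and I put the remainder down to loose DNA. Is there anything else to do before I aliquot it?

Best answer: Handle that plasma as infectious until you have tested it in oysters. A cutoff is a nominal rating, and pores vary in size in cassettes as they do in hollow fibres. Even a 750 kDa fibre can let through roughly 5% of OsHV-1, infectious particles included. That is only 1.3 logs of removal. With heavily infected donors, a twentieth of the dose can kill injected spat about as effectively as untreated material.

Pick your membrane by what its filtrate does to the animals:

1. Set aside some feed. Take 500 kDa as your first candidate, since its filtrate can be nonlethal where a 750 kDa filtrate kills.
2. Pass about 10 ml, or your rig's minimum working volume, through descending cutoffs such as 1,000, 500 and 300 kDa. Concentrate tenfold at each stage, sample the permeate and send the rest onward.
3. Restore the fractions to their starting volume with virus-free seawater, allowing for samples removed.
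4. Run qPCR on each. Log reduction is log10(feed concentration/permeate concentration). Dose is concentration multiplied by injection volume, and this is the figure to judge clearance by.
5. Stain with SYBR Gold on 0.02 µm filters and count by epifluorescence. Counts of the same order as genome copies argue against loose DNA, although phages stain too.
6. Most importantly, inject susceptible spat with each fraction, the feed or seawater, and compare survival. Accept a permeate only if it behaves like seawater while the feed kills. Otherwise, refilter or go tighter.

Keep the largest cutoff that passes, because tighter membranes probably cost you more plasma protein.

The support for 500 kDa is thin and concerns one make of hollow fibre with already depleted feed. Repeat the survival check on plasma filtered directly through your chosen cassette, and remember that survival does not prove the virus is absent.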